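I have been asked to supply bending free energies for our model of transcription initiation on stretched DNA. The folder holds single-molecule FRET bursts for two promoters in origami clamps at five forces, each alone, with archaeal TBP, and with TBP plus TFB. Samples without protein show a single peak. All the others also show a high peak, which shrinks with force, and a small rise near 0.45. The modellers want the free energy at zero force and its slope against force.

That rise stays while the bent peak shrinks, and every sample showing it contains both protein and origami. It could be carrier-associated background, which the protein-free controls would never expose. I need to settle this before calculating energies.

First I will request both labelled promoters as free duplexes, alone and with each protein mixture, keeping buffer, concentrations and burst selection the same. These will show whether the rise needs the carrier and where each bent peak lies. A real bent complex can sit near 0.4, so position alone decides nothing, and overlap would widen my uncertainties. I also need clamps with the spring cut for zero force.

Next I will compare the rise across conditions. If the duplexes show it, or it varies systematically with force or TFB, I cannot fix its area. I would then look into dye effects, a real intermediate, or exchange at least about as fast as a burst.

If it occurs only on origami and persists throughout, I will fit protein-free histograms with one Gaussian and the others with three. I will take the middle area from normalised histograms with well-separated outer peaks and lock it. A floating area could steal signal, and omitting it could skew the outer peaks.

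Then f = A_bent/(A_bent + A_unbent), and the apparent free energy at our protein concentration is ΔG = −kT ln[f/(1 − f)]. Calling a background share m bent would add m(1 − f). If m were 0.10, a true 0.05 would become about 0.15, shifting ΔG by more than kT. The error is greatest at high force, so the modellers would get too shallow a slope.

Finally I will check residuals in every condition and recalculate slope and intercept over a plausible range of areas. I will send that range with the controls, noting that the background's cause is unknown and that it gets no state in the model.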